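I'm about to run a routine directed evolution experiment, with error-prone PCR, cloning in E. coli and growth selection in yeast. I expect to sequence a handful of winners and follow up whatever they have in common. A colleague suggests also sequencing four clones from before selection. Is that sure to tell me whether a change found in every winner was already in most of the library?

Yes, for practical purposes, provided you pick them at random from the pool actually used for selection. The chance that n clones reveal a mutation at frequency f is 1 − (1 − f)^n. With four, that is 94% when half the library carries it and 99.99% when nine tenths does. It works however the mutation became common, whereas reading the template does not establish library frequencies. Detection falls to 59% at a frequency of 20%, so a claim of enrichment needs more clones.

Save an aliquot and sequence your four. If they contain the winners' common change, it is probably background, and the mutations that vary among winners deserve your attention first. If they lack it, leave it among your candidates.

Either way, introduce each change you hope to credit into a sequence-verified parent on its own. Give an unshared change that fails a second test in a parent with the common one, and advance whichever changes outperform the parent they were built in.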